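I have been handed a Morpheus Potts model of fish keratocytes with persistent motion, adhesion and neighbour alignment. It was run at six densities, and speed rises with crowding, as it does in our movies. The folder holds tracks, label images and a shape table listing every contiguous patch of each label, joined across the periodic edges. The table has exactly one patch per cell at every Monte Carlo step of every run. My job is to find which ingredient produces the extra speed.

Can I take this curve at face value? Propelled Potts cells sometimes gain speed in crowds by coming apart and filtering through their neighbours, which centroid tracks would conceal. That requires labels to occupy separate patches. Here each label is a single patch at every step, including in the densest runs. The cells are whole, so repeating the series with a connectivity constraint is unnecessary. I can go straight to the mechanism.

First, I will match simulated densities to those observed in each microscope field and drop the equilibration period. I will measure displacements over 50 Monte Carlo steps so that boundary flicker contributes little to speed.

Second, I will calculate C(τ) = ⟨e(t)·e(t+τ)⟩, with e the unit direction of travel. I will fit φ·exp(−τ/τp) without lag zero and look over the fits. That gives me a persistence time τp to set beside speed at each density, for both model and movies.

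Third comes the main job. I will switch off alignment and repeat all six densities with several seeds, then restore it and do the same for adhesion. Alignment is a sensible first candidate because cells heading the same way obstruct each other less. If removing a term abolishes the rise while lone cells still move normally, the model needs that term for the effect. The new runs will produce the same shape table, so any change in cell integrity will be visible.

Fourth, I will compare cluster sizes and neighbour alignment with the movies. I will give little weight to local streams, since many models generate them.

I will report whichever mechanism matches as sufficient to produce the behaviour. Whether real keratocytes also respond to something secreted is a question for the bench.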